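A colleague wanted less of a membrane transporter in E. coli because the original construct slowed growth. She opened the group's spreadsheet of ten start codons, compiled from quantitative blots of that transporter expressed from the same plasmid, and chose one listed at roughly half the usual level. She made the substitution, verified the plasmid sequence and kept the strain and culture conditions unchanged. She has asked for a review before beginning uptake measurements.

A hurried review would wrongly reject this construct because its codon came from a spreadsheet, and would send her off to screen a random library. That objection applies when strengths measured on one coding sequence are assigned to another. Local RNA structure and neighboring starts differ between genes, which probably explains why both the size and order of codon effects can change.

These blots were of the transporter itself, in her plasmid and under her conditions. The gene-specific ranking has therefore been done, and selecting from it was sound. It does not matter that only ten codons were covered, since one provides the level she wants.

She should proceed with the uptake experiment. It should include independent cultures of the variant, the original construct and an empty vector, with initial rates normalized to biomass. Growth curves will show whether the burden has eased, and a routine blot of the same cultures will let her report uptake per unit of transporter. The design is approved as it stands.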